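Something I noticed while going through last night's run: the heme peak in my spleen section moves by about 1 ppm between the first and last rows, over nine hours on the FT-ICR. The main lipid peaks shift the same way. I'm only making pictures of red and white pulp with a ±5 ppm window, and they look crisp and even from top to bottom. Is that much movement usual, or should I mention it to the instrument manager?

Yes, about 1 ppm over nine hours is usual, and there's no need to report it. Heme and lipids moving together suggests a small shared calibration shift, commonly from changes in the number of ions in the cell.

Your ±5 ppm window covers it comfortably, as the even images show, so carry on. If you later want tighter windows or formula assignments, recalibrate on heme at m/z 616.1767 or use it as a lock mass.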